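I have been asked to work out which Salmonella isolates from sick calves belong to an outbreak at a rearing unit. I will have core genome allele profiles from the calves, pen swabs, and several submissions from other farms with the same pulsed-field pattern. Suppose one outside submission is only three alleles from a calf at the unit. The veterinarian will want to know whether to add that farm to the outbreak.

Three alleles would tempt me to say yes. But in Listeria monocytogenes ST5, an unlinked isolate can be nearer to outbreak members than some are to each other, and core genome UPGMA or a minimum spanning tree can make it look like one of them. Whether that carries over to Salmonella is unsettled, so I will assume it is possible and judge by clade.

I need the cases, the outside matches, an outgroup of the same sequence type and roughly fifty isolates from the unit. I will run neighbor joining on assembly-based or combined calls, skipping missing loci pair by pair. That tree needs no extra data and does not assume equal evolutionary rates. I will avoid assembly-free calls alone, which can defeat it in Listeria.

Then I will confirm with a whole-genome SNP phylogeny and request calf movement and feed records, since farms in separate clades could share a supplier. I will recommend adding the farm only if its isolate falls inside the confirmed clade and the records fit.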